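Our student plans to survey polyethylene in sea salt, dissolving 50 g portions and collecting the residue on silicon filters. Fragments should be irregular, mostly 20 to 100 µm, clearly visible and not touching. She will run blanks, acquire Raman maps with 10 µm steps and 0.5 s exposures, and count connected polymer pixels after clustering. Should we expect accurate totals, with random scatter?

Expect a possible bias as well as scatter. She is defining an object as a connected run of successful identifications. When signal is marginal, failures gather along the thin outer parts, and failures are never counted as extra material. They wear objects down, break them up or remove them.

Her salt will therefore probably look less contaminated than it is, which blanks cannot reveal. Area could be low by around threefold and number by twofold, although split fragments make the count erratic. Those sizes rest on little evidence and other groups' results vary, so she should not multiply by them.

Because fast maps can lose these weak spectra, have her count and size in darkfield, with more than 50 pixels on the smallest target and thresholds validated against hand-marked images. She should identify each fragment from about 20 s of signal near its centre, staying well inside the material on curved pieces. To learn whether your instrument suffers the loss, she can overlay one map, rejoin split regions, and take longer spectra from the visible particles it skipped.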